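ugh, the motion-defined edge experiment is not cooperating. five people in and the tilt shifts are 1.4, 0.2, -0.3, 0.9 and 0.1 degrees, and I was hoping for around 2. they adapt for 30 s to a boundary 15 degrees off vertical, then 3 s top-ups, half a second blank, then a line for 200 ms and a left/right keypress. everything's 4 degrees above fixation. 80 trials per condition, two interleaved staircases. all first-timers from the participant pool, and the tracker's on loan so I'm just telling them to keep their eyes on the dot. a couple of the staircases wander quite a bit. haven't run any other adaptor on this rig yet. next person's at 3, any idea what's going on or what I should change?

My bet is a small real effect buried in novice noise. You're averaging about 0.5 degrees, and 2 is optimistic for transfer from a motion edge to a crisp line.

At 3, run baseline, then a high-contrast luminance adaptor with everything else unchanged. If that gives 2 degrees or more, the rig works and transfer is weak. If not, check the angle signs, response coding and fixation.

Give 30 practice trials with feedback first, include easy catch trials, and fit a psychometric function to both staircases pooled. Looking at the edge adapts the wrong location, so add an occasional dot-dimming task.

If the control works, try a faint 50 to 100 ms line after a 200 ms blank, or a motion-defined test edge. If your line is on a blank field, also try it over the adaptor's texture with no boundary, with its own baseline. Mismatched backgrounds can weaken transfer, though that's uncertain for motion edges. Treat these five as pilots.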